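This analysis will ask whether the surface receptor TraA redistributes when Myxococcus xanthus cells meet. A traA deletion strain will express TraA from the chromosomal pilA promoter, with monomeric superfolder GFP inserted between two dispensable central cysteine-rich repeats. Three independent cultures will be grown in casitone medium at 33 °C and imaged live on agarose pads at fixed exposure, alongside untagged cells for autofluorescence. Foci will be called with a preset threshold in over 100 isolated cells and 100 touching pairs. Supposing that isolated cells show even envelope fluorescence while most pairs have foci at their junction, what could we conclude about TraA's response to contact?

The first thing I'd weigh is whether GFP could supply the adhesion itself. As a rough estimate, 1,000 to 10,000 receptors spread over 10 µm² of envelope, in a layer 10 nm deep, give a local concentration of 20 to 200 µM. Monomerised GFP self-associates only at around tens of millimolar, at least a hundredfold higher, so very little would pair up even with strong pilA expression. A sticky tag should also produce puncta on isolated cells, and yours would be even.

Two adjacent envelopes also fall within one diffraction-limited spot, which could push a junction over a preset threshold. However, that gives at most about twice the single-envelope signal, spread along the contact. Gathering just 10% of a cell's TraA into 1% of its surface gives roughly tenfold local enrichment. Compact foci should therefore be easy to distinguish by comparing them with the summed envelopes in the same images.

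Timing is unlikely to limit you. At a plausible diffusion coefficient of 0.01 to 0.1 µm²/s, receptors travel a micrometre in seconds to a minute, while cells gliding at a few micrometres per minute commonly stay in contact for a minute or longer.

You could conclude that TraA redistributes from a dispersed envelope pool into junctional clusters upon contact, with foci brighter than the two envelopes combined. That fits homophilic recognition, and the tag is an unlikely cause. Showing that clustering requires matching TraA on both cells would be a further step, using partners that lack TraA or carry an incompatible allele.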